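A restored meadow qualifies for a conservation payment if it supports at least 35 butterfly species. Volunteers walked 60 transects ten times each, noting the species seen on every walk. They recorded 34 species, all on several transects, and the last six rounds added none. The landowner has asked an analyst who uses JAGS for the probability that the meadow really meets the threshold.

Augment the records with unseen candidates having inclusion indicators w. Then N = 34 + Σw, so qualifying requires at least one candidate switched on. Estimate that probability by the fraction of such draws.

Species escape these walks with probability [1 − ψ(1 − (1 − p)^10)]^60, given occupancy ψ and detection p. When its community average approaches zero, indicators under a Beta(0.001, 1) inclusion prior can mix very slowly in JAGS, making that fraction unreliable despite long runs. Vary initial indicators, compare each chain's trace and fraction, diagnose hyperparameters separately, and disclose sticking before anyone decides payment.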